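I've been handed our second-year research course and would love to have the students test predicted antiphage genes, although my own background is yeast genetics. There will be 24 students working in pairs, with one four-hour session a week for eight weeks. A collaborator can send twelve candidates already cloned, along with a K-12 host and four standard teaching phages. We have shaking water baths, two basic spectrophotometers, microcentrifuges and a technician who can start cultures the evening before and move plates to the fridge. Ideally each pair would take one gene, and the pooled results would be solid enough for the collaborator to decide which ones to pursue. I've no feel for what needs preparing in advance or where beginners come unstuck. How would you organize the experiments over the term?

I'd have every pair compare their gene with empty vector by spotting phage dilutions on lawns and measuring phage multiplication in liquid, then retest another pair's gene blind. Plaques can still form when each infection yields fewer progeny, so counts alone can undersell a gene.

Beforehand, ask your collaborator for the empty vector, induction conditions and a known defense plasmid that blocks one of your phages. Transform and freeze all strains, grow each phage to at least 10^9 PFU/ml, refrigerate aliquots and rehearse both assays yourself.

For each lawn, mix 100 µl of overnight culture with 4 ml of 0.5% LB top agar containing 5 mM each of MgSO4 and CaCl2. Pour onto LB with antibiotic and inducer, then spot 3 µl of eight tenfold dilutions per phage. Incubate overnight at 37°C and have the technician refrigerate the plates. Budget about 100 plates weekly.

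For liquid tests, shake induced, equally dense exponential cultures with one phage per thousand cells for about two hours. Rehearse the timing so that phage on empty vector multiplies at least a hundredfold without plateauing. Spin, refrigerate the supernatants and titer them on empty vector lawns.

The weeks would run as follows:

1. Practice pipetting, dilutions and pouring lawns.
2. Titer the phages on the empty vector strain.
3. Test candidates alongside both controls.
4. Score plates and repeat from an independent colony.
5. Swap coded strains for a third replicate.
6. Run liquid tests on every gene with all four phages, using three independent cultures.
7. Titer supernatants, confirm hits with whole-plate counts and repeat failures.
8. Pool results and rank candidates.

Have everyone photograph plates and record counts, dilutions and plaque size in one spreadsheet. Efficiency of plating is the titer on the candidate divided by that on the same day's empty vector. I'd pursue reproducible tenfold drops in either assay and flag consistently smaller plaques. Expect many negatives with only four phages, and tell students so early.

Top agar causes most failures, since it kills cells when too hot and sets lumpy when too cool, so hold aliquots at 50°C until the last moment. Insist on fresh tips between dilutions and dry spots before moving plates. Clearing without individual plaques at higher dilutions shouldn't be counted as phage growth, and a consistently thin lawn or slow culture suggests toxicity, so reduce the inducer.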